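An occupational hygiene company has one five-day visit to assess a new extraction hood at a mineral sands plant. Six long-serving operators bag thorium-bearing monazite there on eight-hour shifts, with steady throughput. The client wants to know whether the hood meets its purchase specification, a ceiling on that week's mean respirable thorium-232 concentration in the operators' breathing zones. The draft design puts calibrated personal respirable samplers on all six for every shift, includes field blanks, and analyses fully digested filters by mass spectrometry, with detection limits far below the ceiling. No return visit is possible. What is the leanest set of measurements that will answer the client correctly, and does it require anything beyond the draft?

Personal filter sampling was built for ordinary workplace dusts. It works when each filter collects many particles, the sampler sits in the air of interest, and the sampled time represents the period being judged. The first condition can fail for radioactive aerosols, because with something like plutonium a few particles may carry a whole shift's activity. Thorium-232, however, has a very low specific activity. A respirable monazite grain holds roughly a picogram of thorium, so even a tenth of a microgram on a filter represents around a hundred thousand grains. A stray particle will not decide this result.

Monazite is dense, and bagging may release much of it as coarse dust. But respirable samplers select by aerodynamic diameter, which already accounts for density, and the specification names that fraction. Inhalable sampling would answer a different question. The mineral's resistance to acid could bias results low, but full digestion is stipulated. Thoron progeny and decay-chain disequilibrium would complicate alpha counting, whereas mass spectrometry measures thorium-232 directly. Field blanks cover handling contamination.

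The operators' long service might suggest urine, breath or chest measurements. Those would largely reflect thorium accumulated over years and could say little about this hood. Nor is a hood-off comparison needed, since the purchase criterion is an absolute concentration rather than a percentage reduction.

A single week would be thin evidence for an annual exposure, but here that week is the quantity specified. Thirty full-shift samples cover every operator and every shift, leaving essentially only measurement uncertainty. Sampling fewer would save little and introduce uncertainty about the missed shifts, with no chance to return. With steady throughput, an occasional pump failure would barely weaken the mean.

Run the draft as written: thirty full-shift personal respirable samples plus field blanks, fully digested and analysed by mass spectrometry. Compare the blank-corrected, time-weighted weekly mean, with its measurement uncertainty, against the ceiling. I am confident that nothing further is required.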